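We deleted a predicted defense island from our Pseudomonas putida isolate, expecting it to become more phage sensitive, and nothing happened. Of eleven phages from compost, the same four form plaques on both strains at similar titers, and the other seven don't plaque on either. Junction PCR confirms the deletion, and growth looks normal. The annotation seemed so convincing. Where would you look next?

My best bet is that your panel doesn't include a phage this island can show an effect against. Most defense systems are narrow, and the four that plaque may already evade it. The other seven may never get inside, so the annotation could still be right.

I'd consider these explanations, in order:

- The seven lack a usable receptor. Mix each with cells at an MOI of about 0.01, spin after 10 to 20 minutes, and titer the supernatant on its propagation host. Include a cell-free control and a phage that plaques. Set aside those that don't adsorb.
- Another defense masks the deletion. Run the genome through DefenseFinder and PADLOC, looking especially for restriction-modification systems, and check for prophages. Phages that adsorb without plaquing are your candidates for testing in a double mutant.
- Protection is conditional or missed by plating. Similar titers can hide a much smaller burst, so measure multiplication of all four phages before calling them negative. Infect both strains in liquid at an MOI of 0.01, sample after a few cycles, before phage yield plateaus, and titer the supernatants on the mutant. Reproducibly lower yield from the wild type indicates defense. Also compare plaque sizes and follow liquid infections at MOIs of 0.01 and 5, at both 20 and 30 °C.
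- The island is silent or broken. Check for truncated genes and missing catalytic residues, then measure expression by RT-qPCR under your assay conditions.

Start with the genome search, adsorption assays, and liquid yields and curves, which should take about a week. Meanwhile, enrich fresh compost, soil and wastewater samples on the deletion strain, then screen a few dozen purified phages on both strains. This is probably your best route to a hit, since enrichment on the wild type selects against the very phages you want. Grow the stocks on the mutant too, because passage through the wild type could give them protective methylation. If your four were grown on the wild type, passage them on the mutant and retest.

If that yields nothing, clone the island with its native promoters into KT2440 or E. coli and challenge it with a broad panel, such as the BASEL collection for E. coli.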